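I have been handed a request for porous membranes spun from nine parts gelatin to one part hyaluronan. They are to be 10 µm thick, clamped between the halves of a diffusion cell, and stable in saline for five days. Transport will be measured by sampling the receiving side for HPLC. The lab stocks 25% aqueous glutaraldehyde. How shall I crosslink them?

Glutaraldehyde's autofluorescence is the familiar objection, but it won't matter when I am analyzing only the liquid by HPLC. The harder issue is that my reagent travels with something that dissolves both ingredients. Whenever softening outruns setting, a material gets preserved in its collapsed form.

Vapor is gentler than a bath, but it is still humid enough to fuse plain gelatin, and hyaluronan also attracts water. I suspect that my blend could seal over, so that I would report slow transport through a mesh when I had really tested a film.

For plain gelatin, there is a remedy that I wouldn't have guessed. A thick underlayer of polyvinylpyrrolidone (PVP) fibers collapses in the vapor while the gelatin above stays intact, probably because the PVP takes the moisture. I will spin 175 µm of it, deposit my blend on top, and try 90 minutes over the 25% stock in the hood. I will clamp the stack before dissolving the PVP away. The blend may behave differently, so I will measure about 100 fibers before and after, with and without backing, and soak a spare for five days before trusting any transport figures.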